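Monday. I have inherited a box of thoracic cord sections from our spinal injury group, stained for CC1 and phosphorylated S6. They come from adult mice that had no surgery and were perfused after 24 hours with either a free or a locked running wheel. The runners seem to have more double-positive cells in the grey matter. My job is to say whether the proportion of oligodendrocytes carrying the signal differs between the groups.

CC1 can label grey matter neurons near the lesion a day after a mouse cord is contused. In such tissue, I would need SOX10 and NeuN before crediting a new signal to oligodendrocytes. These mice only had wheels in their cages, though, and their cords were never injured, so that concern does not apply. I can use CC1 in the ordinary way. I will code the slides, sample matching grey matter fields, calculate the percentage of CC1-positive cells with phosphorylated S6 in each mouse, and compare runners with controls.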